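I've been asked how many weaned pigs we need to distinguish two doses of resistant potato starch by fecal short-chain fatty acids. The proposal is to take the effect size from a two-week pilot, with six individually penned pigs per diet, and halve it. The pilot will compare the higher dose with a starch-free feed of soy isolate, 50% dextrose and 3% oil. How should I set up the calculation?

Halving the effect assumes that the control is simply dose zero on the same curve. Yet it reaches zero through a wholesale change of ingredients. If that change upsets the animals, the gap includes their illness, and every number calculated from it inherits the error.

Dogs can develop diarrhea on about 45% dextrose, probably for osmotic reasons, with much lower fatty acids, higher pH and a changed microbiota. Meanwhile, starch diets that they tolerate may barely differ in total acids or bacteria across a fourfold range of resistant starch. Reports conflict, and pigs may handle the sugar perfectly well, so I can only suspect a problem. If there is one, the pilot will exaggerate the effect and I'll order far too few pigs.

I'll ask for both potato starch doses in the pilot, plus a control made with pregelatinized starch. We'll score feces daily and record dry matter, intake and growth, and I'll look at those before any chemistry. Normal stools on dextrose would largely remove my concern. If those pigs scour, I'll leave that group out of the calculation, since expressing acids per gram of dry matter corrects only for dilution. The variance will come from tolerated diets alone, and I'll size the trial for the smallest difference between the two doses that would matter to us.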